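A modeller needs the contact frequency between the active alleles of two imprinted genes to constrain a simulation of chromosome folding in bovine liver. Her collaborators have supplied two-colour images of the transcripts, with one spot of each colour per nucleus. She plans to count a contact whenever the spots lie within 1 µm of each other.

A direct count could build false contacts into the model and omit real ones. Each spot lies at r = g + u, where g is its gene's position and u is the offset to wherever the RNA accumulates. Therefore,

r₁ − r₂ = (g₁ − g₂) + (u₁ − u₂).

Offsets can exceed her contact threshold, and RNA images alone cannot reveal them. She must therefore add DNA FISH for both genes in RNA-labelled nuclei and measure each spot's distance to its nearest locus. If both transcripts consistently adjoin their loci, she can count contacts between the tagged DNA signals. Otherwise, active-allele contacts remain undetermined.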